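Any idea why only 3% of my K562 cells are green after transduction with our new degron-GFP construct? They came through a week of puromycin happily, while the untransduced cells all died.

My best bet is that the degron is working, and GFP is being destroyed too quickly to see. Your selection suggests that nearly all the survivors carry the vector, so the 3% may just be the highest expressers.

To check, give them 10 µM MG132 or 100 nM bortezomib for four to six hours, then run flow alongside DMSO and identically treated parental cells. Compare live-cell medians and histograms, since a positive gate can hide a small shift.

- If the whole population brightens, it's rapid turnover. For more baseline signal, use a stronger promoter, brighter fluorophore or weaker degron.
- If little changes, suspect poor expression, especially if GFP and puromycin resistance have separate promoters. Check GFP RNA by RT-qPCR, and if you're using CMV, which can silence in K562, switch to EF1α.
- If GFP stays undetectable, the survivors may have lost part of the insert. PCR across it from genomic DNA, sequence the plasmid, and remake virus from a verified clone if needed.

If you end up rebuilding, put degron-GFP and IRES-mCherry on one transcript, so red confirms expression and the green/red ratio reports stability. Hold off on sorting the green 3%, as you could enrich for cells with a broken degron.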